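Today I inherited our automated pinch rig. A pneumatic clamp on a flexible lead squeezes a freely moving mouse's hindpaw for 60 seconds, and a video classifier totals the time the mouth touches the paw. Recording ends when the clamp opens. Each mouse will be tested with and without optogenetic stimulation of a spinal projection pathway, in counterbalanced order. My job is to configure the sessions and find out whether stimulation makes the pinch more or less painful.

What would this rig report if stimulation made the pain much worse? The mouse might shake its paw so much that its mouth rarely reached it. The classifier would return a low total, just as it would for a comfortable mouse, and I would call that relief.

So I need two changes. I will time shaking as a main outcome, by hand if necessary. I will also keep recording after release, when a sensitized mouse goes on licking and a control soon stops. I will try five minutes and check in pilots that this outlasts control recovery.

My prespecified outcomes will be shaking time under the clamp, licking under the clamp, and licking afterward, with seconds and bouts reported. A baseline with light but no pinch will show whether stimulation causes either behavior by itself.

More shaking with prolonged licking afterward means a heightened response, even if mouth contact during the pinch drops. I will claim relief only if responding falls, nothing replaces it, and movement is intact. Competition between the behaviors is likely but unproven, so I will inspect each mouse's bout timeline.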